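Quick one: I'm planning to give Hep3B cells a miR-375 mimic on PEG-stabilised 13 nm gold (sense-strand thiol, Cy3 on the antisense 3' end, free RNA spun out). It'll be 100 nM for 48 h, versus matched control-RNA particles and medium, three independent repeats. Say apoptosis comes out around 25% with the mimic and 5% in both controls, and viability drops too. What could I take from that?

Follow the duplex through those 48 hours. It first sits in medium, where dense packing and PEG give it some protection from nucleases. Over the next few hours the cells take particles into endosomes, and a small fraction reaches the cytoplasm. There it has to load into Argonaute, so it is fair to ask whether the gold holds it back.

Your thiol is on the sense strand, which is the one discarded. The guide is held only by base pairing and keeps its 5' end free for loading, while a 3' Cy3 is generally tolerated. Cytoplasmic glutathione can also displace thiol-linked RNA from gold. Tethering would have to block nearly all loading to hide activity at this dose, and that would push the mimic towards the controls. It wouldn't explain 25% apoptosis against 5%. Once loaded, the guide can persist for days, so target proteins have time to fall over the first day or so, and 48 hours is a sensible point to catch the cells dying.

Meanwhile, the cell is also carrying gold, PEG and foreign double-stranded RNA, any of which might stress it. But cells given your matched control particles experience the same burden and stay at the medium-only level, so general particle toxicity can't account for a 20-point increase. Spinning out free RNA also ties the effect to the particle preparation.

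You could reasonably conclude that the gold-delivered miR-375 mimic is active and induces apoptosis in Hep3B cells, about fivefold over background, with a matching loss of viability and no evident toxicity from the carrier at this dose. That fits miR-375's known tumour-suppressive role in liver cancer cells. Collect floating cells along with attached ones so that you keep the apoptotic fraction. The result wouldn't identify the responsible targets, so if you want to claim a mechanism, add a seed-mutant mimic and measure a known target such as YAP1 or AEG-1.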